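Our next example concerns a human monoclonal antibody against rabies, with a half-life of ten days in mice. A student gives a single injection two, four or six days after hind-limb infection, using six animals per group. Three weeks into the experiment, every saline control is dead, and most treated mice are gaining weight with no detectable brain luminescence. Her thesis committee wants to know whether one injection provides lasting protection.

Most of us would run a log-rank test against saline and celebrate. But postponing every death can produce an excellent P value. Neutralization may suppress disease without the mouse's immunity ever gaining control. Virus can return two to three weeks after injection, and deaths can occur over two months after infection.

She should therefore continue for several months and report the proportion surviving then. Work out the antibody remaining, 0.5^(days since dosing/10). Her day-six group still has about a third, and is right in the rebound window.

Meanwhile, she should image limb, cord and brain in every mouse. Treated animals lacking adaptive immunity will show what delay looks like, and an equally neutralizing, Fc-disabled antibody will show what effector functions contribute. Terminal quantitative RT-PCR can find what the camera missed.

Should she pool the schedules? No. Earlier treatment generally wins, with only slight evidence of reversals, and six mice give a rough estimate. Experience differs among labs, so she must test each schedule's durability herself. None of this ever justifies delaying human prophylaxis.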